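About six to eight weeks after receiving a strong dose of a slow calcium indicator, a mouse may be having seizures. The indicator, expressed to report activity in dentate gyrus neurons, raises their excitability, possibly by buffering calcium. Checks at the start and end can both look normal.

A fly neuron can be just as misleading. One genetic labelling line yields bright cells whose branches apparently stop short of their usual territory, perhaps because the labelling system harms them. Only an independent view can establish their proper shape. In each case, cells must live with the means of seeing them, and may be altered by it.

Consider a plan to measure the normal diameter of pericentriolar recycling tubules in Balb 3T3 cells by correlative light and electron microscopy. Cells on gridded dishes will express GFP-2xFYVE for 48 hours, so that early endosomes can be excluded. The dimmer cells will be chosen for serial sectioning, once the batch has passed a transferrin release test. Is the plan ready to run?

The FYVE probe, like the indicator, binds something the cell uses, in this case PI3P. As in the fly, part of the anatomy may consequently be missing. Weeks of sectioning could yield few recycling tubules, or measurements of unrelated membranes near the centrioles.

The plan needs changing. Expressed PI3P probes can behave as Vps34 inhibitors do, dispersing the Rab11a compartment even though little probe sits on it. The release test will pass regardless. Dose reduction is useful for the calcium indicator, but dimmer fibroblasts also lose their central transferrin. Use probe-free cells, load fluorescent transferrin for 45 minutes, and find its central accumulation in confocal stacks. On sister dishes, stain Rab11a, γ-tubulin and endogenous EEA1 after fixation to confirm the cluster and locate early endosomes. Then section the probe-free cells.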